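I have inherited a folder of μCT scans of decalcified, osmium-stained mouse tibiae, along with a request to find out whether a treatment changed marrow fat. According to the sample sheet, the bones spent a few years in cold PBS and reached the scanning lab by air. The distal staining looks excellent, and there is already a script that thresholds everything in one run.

Before I run it, what does that script assume? It assumes the marrow stayed inside. With this history, some proximal shafts may have split and emptied, and I would read them as lean. That could erase a real effect. The excellent distal signal would survive such damage, and dividing by marrow volume would still count the vacated space.

So my first job is to hide the group labels, bring up the faint cortex and page through every bone before interpolating contours. I will call it ruptured only if I see a broken wall with marrow missing or escaping. A thin vascular canal or scant stain is insufficient.

Then I can threshold, count ruptures per group, and compare damaged with intact bones by region within sex and treatment. Proximal and total results will come from intact bones. Undamaged distal regions can stay if their values agree. A group with nothing intact gives me only proximal and total lower bounds.

I cannot blame storage or flying specifically, since the evidence is thin. Next time I will ask for prompt scanning before shipment.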